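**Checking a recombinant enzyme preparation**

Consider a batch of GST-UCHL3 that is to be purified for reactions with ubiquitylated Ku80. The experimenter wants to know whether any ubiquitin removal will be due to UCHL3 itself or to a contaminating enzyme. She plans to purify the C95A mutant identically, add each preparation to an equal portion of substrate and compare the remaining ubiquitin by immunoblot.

The mutant is the appropriate control. C95A can mislead as bait in a substrate search, where it fails to pull down Ku80 from U2OS cells although wild type succeeds. This experiment asks only about contaminating activity, and a contaminant would cleave whether or not C95A binds Ku80.

Incubate equal amounts of the two preparations under identical conditions, alongside a buffer-only reaction. Ubiquitin loss confined to wild type supports activity from UCHL3 itself, whereas loss with C95A points to contamination and calls for further purification. Use the mutant control as planned.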